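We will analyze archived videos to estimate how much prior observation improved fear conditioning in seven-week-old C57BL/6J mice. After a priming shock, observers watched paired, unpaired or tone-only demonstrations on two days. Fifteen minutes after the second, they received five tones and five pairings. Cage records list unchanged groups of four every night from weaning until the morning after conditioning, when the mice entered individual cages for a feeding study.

Single housing is a concern when it begins before observation and continues between sessions, because C57BL/6J observers treated that way acquire fear less strongly. These mice received individual cages only after all the videos had been recorded. They lived with familiar companions throughout the relevant period, and a 15-minute wait before testing is routine. The standard analysis will therefore proceed without housing adjustments or exclusions.

Scorers blind to condition will calculate percent freezing as 100 times immobile seconds over scored seconds. They will use the full 30 seconds of each tone-only trial and the 28 seconds preceding each shock. Trials 1–6 will represent socially acquired fear, and trials 7–10 will represent direct acquisition.

For each phase, we will fit a mixed model with demonstration type, trial and their interaction as fixed effects, and mouse nested within cage as a random effect. The paired versus tone-only contrast will estimate the boost. The paired versus unpaired contrast will assess whether it exceeds nonassociative effects. We will report confidence intervals and inspect late trials for a ceiling.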